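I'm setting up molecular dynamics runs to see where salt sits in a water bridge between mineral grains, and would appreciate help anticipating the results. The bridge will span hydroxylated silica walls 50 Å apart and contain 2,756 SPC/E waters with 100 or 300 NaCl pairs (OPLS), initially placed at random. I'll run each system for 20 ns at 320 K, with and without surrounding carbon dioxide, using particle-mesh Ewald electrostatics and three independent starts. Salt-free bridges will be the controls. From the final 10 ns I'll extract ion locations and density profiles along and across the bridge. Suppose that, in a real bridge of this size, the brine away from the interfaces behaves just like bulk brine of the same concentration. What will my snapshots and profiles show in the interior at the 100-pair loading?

Your 100 pairs in 2,756 waters come to about 2.0 mol/kg, and 300 pairs to about 6.0. Real NaCl saturates near 6.2 mol/kg at this temperature, so a real interior at the lower loading would hold dispersed, hydrated ions with some transient pairing. Exclusion from the bridge's free surface would raise the interior concentration, but hardly by the threefold needed for saturation.

However, your bridge differs from real brine in its force field as well as its confinement. The standard OPLS sodium and chloride parameters were fitted to individual ion hydration, without constraining salt solubility. In SPC/E they favour ion association too strongly, and 2 mol/kg is probably already above the model's solubility. Your comparisons won't cancel this error: salt-free bridges have no ions to aggregate, while the runs with and without carbon dioxide share the same bias. Slow nucleation could prevent an ordered crystal within 20 ns, but ions meet often enough for clusters to form well before then.

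I therefore expect your interior to show excessive contact pairs and NaCl clusters, possibly small rock-salt crystallites, with coincident sodium and chloride density peaks that vary between starts. Averaging may smooth these into a central enrichment that looks misleadingly like confinement pushing salt inward. Before production, run bulk boxes at 320 K and matching interior concentrations, comparing Na–Cl coordination and largest cluster size over time. I would also switch to Joung–Cheatham SPC/E ions with their intended mixing rules. They should stay dissolved at 100 pairs, although 300 still exceeds their equilibrium solubility.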